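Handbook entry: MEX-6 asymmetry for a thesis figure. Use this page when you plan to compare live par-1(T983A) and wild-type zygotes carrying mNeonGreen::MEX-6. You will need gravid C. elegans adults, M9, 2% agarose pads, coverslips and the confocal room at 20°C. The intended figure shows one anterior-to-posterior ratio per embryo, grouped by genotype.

1. Keep only zygotes that have reached pronuclear migration, without passing meeting, when the coverslip lands. Compressed mutants can give inconsistent ratios, and letting them polarize in the mother is the remedy to attempt first. It avoids two candidate causes, early pressure and early handling.

2. Judge this immediately in transmitted light, for both genotypes, so fluorescence cannot sway you. Look for the maternal pronucleus approaching the paternal one, since both are visible before that starts.

3. Discard younger or unclear embryos. Waiting for them restores the exposure you meant to avoid.

4. Measure at pronuclear meeting. Mutant gradients are shallow even when mounted late and decline through mitosis.

5. Before collecting the final set, compare deliberately early mounts with late ones, on pads and with spacers thicker than an embryo. Include both genotypes, because their errors need not cancel. An altered mean or spread only on pads implicates pressure, while one in both early groups implicates handling or time outside the uterus.

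6. Allow early mounting if all groups agree within each genotype. Try spacers if pads affect late embryos. Otherwise, keep step 1.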